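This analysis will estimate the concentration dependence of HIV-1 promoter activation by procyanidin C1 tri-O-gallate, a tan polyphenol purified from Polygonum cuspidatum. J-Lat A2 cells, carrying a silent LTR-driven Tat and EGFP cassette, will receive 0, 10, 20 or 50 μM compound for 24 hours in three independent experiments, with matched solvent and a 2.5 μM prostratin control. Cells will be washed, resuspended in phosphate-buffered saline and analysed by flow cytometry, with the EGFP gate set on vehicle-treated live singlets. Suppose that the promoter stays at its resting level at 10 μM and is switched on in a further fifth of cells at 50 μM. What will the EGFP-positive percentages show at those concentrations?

A tan compound could conceivably add green signal of its own, but it would have to remain on washed cells and fluoresce appreciably under 488 nm excitation. Procyanidins absorb mainly in the ultraviolet and emit very little in this channel, whereas Tat feedback makes activated cells distinctly bright. Any slight background shift should therefore barely affect the count, with prostratin marking where true positives fall.

At 10 μM, the EGFP-positive percentage should match vehicle, typically a few percent or less. At 50 μM it should be about 20 percentage points higher, for example 22% against a 2% baseline.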